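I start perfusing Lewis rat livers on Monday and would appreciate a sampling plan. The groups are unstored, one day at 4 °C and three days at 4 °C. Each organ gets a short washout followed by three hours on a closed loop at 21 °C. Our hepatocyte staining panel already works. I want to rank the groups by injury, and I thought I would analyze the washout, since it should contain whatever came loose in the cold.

Base the ranking on the closed-loop perfusate. The most damaged livers shed intact hepatocytes mainly later in perfusion, so the washout could place your three-day group severalfold below your one-day group.

Set aside the first 100 ml, then circulate about 400 ml for your three hours, with identical pressure limits for every organ. Mix and harvest that volume before adding fresh fluid. Stain within an hour and compare hepatocytes as a percentage of nucleated cells. Support for this readout is still thin, so check that it tracks aspartate aminotransferase release.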